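The platelet method I've been reading is meant to detect a mild loss of pulling force in fixed cells. Outlines are little use: force can halve while shape stays normal, probably because building that shape takes little motor activity. One has to measure how tightly molecules are packed inside the cell's fibres and attachments.

A second method ranks variants of the protein APC by how well they promote the marking of β-catenin for disposal. At full enzyme activity, much gets marked without APC, and variants bunch together. Partly inhibiting one enzyme spreads them out.

Both obvious assays top out too soon. One is rescued by a finer measurement, the other by a weaker drive.

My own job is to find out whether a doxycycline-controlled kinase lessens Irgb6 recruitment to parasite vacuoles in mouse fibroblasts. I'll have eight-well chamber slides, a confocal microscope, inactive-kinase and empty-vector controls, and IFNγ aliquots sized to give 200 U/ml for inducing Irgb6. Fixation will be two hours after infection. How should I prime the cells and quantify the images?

I too am after a partial change in something easily pushed to its limit, where extra or missing activity makes little visible difference. Calling a vacuole positive would be like judging a platelet by its outline, since the ring can persist with far less in it. Using a whole aliquot would be like running the enzymes flat out, probably making more Irgb6 than the kinase could deal with. Either could make me discard a real regulator.

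So I need both rescues, although I can weaken the drive without any inhibitor, just by diluting the cytokine. Reduced loading can be hidden at 200 U/ml and plain near 0.3, but that window is known for only one kinase. I'll map mine with 24 hours at 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml. Then I'll compare the lines near threshold, on the rise and at 200, checking Irgb6 abundance. I'll outline 20–40 vacuoles per condition per experiment using a separate marker, keep detector settings fixed and unsaturated, and plot every vacuole's background-subtracted intensity.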